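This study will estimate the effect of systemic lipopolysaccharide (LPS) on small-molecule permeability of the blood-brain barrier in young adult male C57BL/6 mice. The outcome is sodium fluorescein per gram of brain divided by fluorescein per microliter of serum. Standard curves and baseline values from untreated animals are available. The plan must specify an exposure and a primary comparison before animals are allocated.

The primary analysis will compare uptake between LPS and time-matched vehicle groups 24 hours after the second of two intraperitoneal injections. Each LPS dose will be 2 mg/kg, given one hour after lights-off on consecutive days. Single-dose escalation is excluded because 3 mg/kg may produce too little leak, whereas 5 mg/kg risks deaths that would restrict analysis to survivors. The repeated lower dose is expected to yield measurable leak with negligible mortality. Because findings across laboratories are mixed, a small pilot must confirm both expectations before full enrollment. All deaths will be reported.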